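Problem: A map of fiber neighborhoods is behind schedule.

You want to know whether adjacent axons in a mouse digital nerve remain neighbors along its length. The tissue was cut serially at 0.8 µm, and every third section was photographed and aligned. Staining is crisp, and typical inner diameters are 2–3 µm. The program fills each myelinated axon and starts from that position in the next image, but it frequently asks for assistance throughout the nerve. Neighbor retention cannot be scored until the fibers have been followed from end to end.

The telling detail is the combination of axons under 4 µm with images 2.4 µm apart. Across that gap, slight bends, shape changes or alignment errors can place the seed outside a small interior. Failures per step rise enough to outweigh the smaller number of steps. Comparing an assumed tilt with the axon's radius misses this, because real axons are not straight, regular tubes.

Photograph the omitted sections, realign the stack and trace at 0.8 µm. Expect roughly a third fewer corrections than you face now, at the cost of more imaging. The evidence for that figure is narrow, and it concerns interruptions rather than hours. Check it on a short stretch by running the same axons at full, half and one-third sampling, with the smallest in their true proportion. Compare total stops over the same length.

Before scoring neighbors, inspect the paths for jumps and the areas for sudden changes. A trace that silently switches axons can look like a fiber leaving its neighborhood.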